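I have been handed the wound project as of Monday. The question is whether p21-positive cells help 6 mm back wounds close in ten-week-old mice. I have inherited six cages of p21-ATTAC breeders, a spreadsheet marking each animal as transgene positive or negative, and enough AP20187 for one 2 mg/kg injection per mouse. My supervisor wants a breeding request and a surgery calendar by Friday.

Ordinarily I would take any positive pups and inject once senescence had developed, but both choices could hide an effect. One transgene copy may not kill enough cells at this dose, and wound edges translate stored p21 mRNA in roughly 90 minutes.

I will therefore type the breeders by genomic qPCR and pair those with twice a known heterozygote's signal. Their homozygous offspring will get drug or vehicle just before surgery, with closure on days 1–3 as my endpoint. Since reports disagree, I will check dermal depletion myself by p21 immunostaining at 24 hours.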